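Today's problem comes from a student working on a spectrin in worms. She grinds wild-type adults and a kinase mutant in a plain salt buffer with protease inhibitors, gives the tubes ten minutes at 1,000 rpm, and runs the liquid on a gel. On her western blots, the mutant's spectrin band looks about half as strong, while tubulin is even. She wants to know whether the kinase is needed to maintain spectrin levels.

Most of us would first repeat the blot, divide by tubulin and run a t-test. But every repeat throws away the same thing: the pellet. Without detergent, even that gentle spin can bring down plasma membrane, large organelles and the proteins bound to them. If more spectrin sediments in the mutant, half the band can vanish with no protein lost from the animal. Tubulin cannot tell you where spectrin went.

So first, and above all, measure the total. Boil about 100 adults in 60 µl of SDS lysis and sample buffer, skip the clearing, and load about 25 worms' worth per lane.

Second, homogenize matched animals without detergent. Save some input and spin the rest immediately, as before. Write down the g-force, since rpm depends on the rotor.

Third, keep the pellet and resuspend it to the volume of its supernatant. Boil both in sample buffer and load equal volumes. Equalizing protein mass would spoil the proportions.

Fourth, if you want to resolve smaller membranes, spin the supernatant successively faster, matching volumes each time and identifying fractions with compartment markers.

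Fifth, take the first pellet and supernatant signals, P and S, and calculate p = P/(P + S) for each strain.

Now check your books. P + S should approximate the equivalent input. If tubulin partitions alike in both strains, the mutant-to-control supernatant ratio should equal the total ratio times (1 − p_mutant)/(1 − p_control). Repeat with independent preparations, since nobody else's p applies to your tubes.

A higher p with an undiminished total means redistribution. A lower total with the same p means less protein, and you can have both effects together. Follow any shift with imaging against a membrane marker, and check that the grinding was comparable, because aggregates and unbroken tissue sediment too. Only a changed total should send her looking at transcription or degradation.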